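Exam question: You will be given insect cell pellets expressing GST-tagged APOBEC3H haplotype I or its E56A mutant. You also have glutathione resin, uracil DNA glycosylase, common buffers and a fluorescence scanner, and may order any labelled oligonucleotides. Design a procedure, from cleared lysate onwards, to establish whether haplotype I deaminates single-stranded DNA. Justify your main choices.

Model answer: The central choice is how much processing to put between isolating the enzyme and testing it. An assay reports only the activity that survives preparation, so each dispensable step is another opportunity for a working protein to appear dead. Here, capture and washing remove contaminants, whereas elution supplies soluble protein that the question does not require. Activity lost at that stage would be misread as an inability to deaminate DNA.

That this particular fusion is vulnerable has to be known from observation. It can lose all detectable activity on leaving glutathione resin, although the effect is unquantified and unexplained. A negative eluate is therefore no evidence of an inactive enzyme, and the reaction should be run on beads, straight after capture because bound enzyme also declines at 4°C.

Wash in cold PBS with 250 mM NaCl, first with 1% Triton X-100 and then without. Make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. To 18 µL, immediately add 2 µL of 1 µM fluorescent oligonucleotide with one cytosine, preceded by thymine. Keep suspended for two hours at 37°C. Treat the supernatant with glycosylase and then alkali, and run a denaturing gel. Accept cleavage as deamination only if the E56A and glycosylase-free reactions show none.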